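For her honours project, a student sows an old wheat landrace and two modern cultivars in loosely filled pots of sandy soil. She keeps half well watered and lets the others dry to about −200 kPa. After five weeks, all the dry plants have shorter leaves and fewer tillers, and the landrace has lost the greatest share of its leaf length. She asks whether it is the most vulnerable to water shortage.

How does such stunting arise? Drying both reduces water availability and hardens soil, from around 0.3 to 1 MPa even when it is loose. About 0.75 MPa alone stunts wheat, so her ranking may mainly reflect impeded roots.

How can she separate the causes? She should measure pot resistance with a penetrometer, then grow all three in wet, fertilised sand, either unloaded or weighted to similar resistance, and compare stressed-to-control leaf length ratios across systems.

What if the landrace again suffers most? That indirectly supports impedance, and its vulnerability to water shortage remains unproven.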